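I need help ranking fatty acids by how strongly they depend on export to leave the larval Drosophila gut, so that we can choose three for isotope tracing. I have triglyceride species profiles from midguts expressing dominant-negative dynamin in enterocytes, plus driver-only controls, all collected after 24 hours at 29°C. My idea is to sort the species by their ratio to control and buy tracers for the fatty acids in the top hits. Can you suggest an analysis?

Collect earlier samples before ordering tracers. Dynamin inhibition loads the gut within 3 to 6 hours, but droplets are strongly reduced by 24, possibly because uptake fails too. Your ratios could therefore hide or invert export dependence.

Repeat with about 6 hours on prewarmed food, timing every pool and control equally. This window rests on qualitative second-instar imaging, so check it with Nile red at 0, 3, 6, 9, 12 and 24 hours. Use the earliest heavily loaded time, normalise to polar lipid, and rank species from those samples.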